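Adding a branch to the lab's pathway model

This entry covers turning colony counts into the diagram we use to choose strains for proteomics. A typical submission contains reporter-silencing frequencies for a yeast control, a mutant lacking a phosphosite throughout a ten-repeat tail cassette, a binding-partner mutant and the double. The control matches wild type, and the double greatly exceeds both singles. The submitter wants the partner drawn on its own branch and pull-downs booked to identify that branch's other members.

The cassette's ten repeats may be fewer than the native gene carries. If so, the submitted double is a triple mutant, and the proposed branch may not exist.

1. Check the native repeat count. If it matches the cassette, this concern does not apply.
2. Otherwise, hold the booking and rebuild the double with a fully substituted, native-length array at the endogenous locus. Shortening can change epistasis into strong synergy despite a normal control and similar site-only phenotypes at both lengths. Nobody knows how common this is, so test each case.
3. Replicate all eight length, site and partner combinations. This exposes any interaction between the partner and truncation alone.
4. Evaluate each length separately, because pooling hides a reversal. With negligible background and single-mutant frequencies a and b, independence gives a + b − ab and epistasis about max(a, b). Include intervals, since these can be close.
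5. Draw the diagram and choose pull-downs from the native-length result. Epistasis supports one branch. Synergy at both lengths permits only a provisional second branch, because partial-function alleles within a pathway can also synergize.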